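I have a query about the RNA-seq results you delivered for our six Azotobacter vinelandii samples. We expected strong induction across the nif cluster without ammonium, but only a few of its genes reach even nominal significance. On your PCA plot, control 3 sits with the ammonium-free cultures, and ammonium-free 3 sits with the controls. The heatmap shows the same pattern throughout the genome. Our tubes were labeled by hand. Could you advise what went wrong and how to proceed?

The most likely explanation is that control 3 and ammonium-free 3 were swapped. Each clusters with the opposite group across the genome, which a failed induction or poor library would not readily explain. A swap shrinks the apparent differences and inflates variance, hiding even strong nif induction. The plots alone cannot tell us whether it happened during tube labeling or our processing.

The quickest check is to compare normalized nifH, nifD and nifK counts in each sample. A clean swap would show high expression in control 3 and very little in ammonium-free 3. Intermediate values would suggest mixing, in which case both samples should be excluded.

Please check your notes, tube photographs and any retained tubes, while we check our intake records and index assignments. If you kept cell pellets or RNA labeled separately, nifH RT-qPCR could help locate the error.

If the records or retained material confirm the swap, we can correct the labels and repeat the analysis without resequencing. Otherwise, we recommend using the four unambiguous samples for the primary analysis and showing the relabeled six alongside, since relabeling on expression alone is circular. Two replicates per group should reveal strong nif induction, although subtler changes may need fresh cultures. Either way, report the correction or exclusion in your methods.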